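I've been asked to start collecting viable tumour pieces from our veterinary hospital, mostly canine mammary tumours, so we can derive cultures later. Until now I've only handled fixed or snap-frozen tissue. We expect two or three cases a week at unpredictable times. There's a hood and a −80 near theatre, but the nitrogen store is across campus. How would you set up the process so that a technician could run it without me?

I would slow-freeze small fragments in the −80 near theatre and move them to nitrogen once a week. That takes about 45 minutes per case and leaves all the culture work for later. Prepare kits with sterile instruments, cryovials, labels and a one-page checklist, and buy two passive freezing containers of the same model so one is always ready.

Keep tubes of DMEM/F12 with penicillin and streptomycin in the theatre fridge, marked "no formalin". Agree sampling with the pathologist so that margins and diagnosis are protected, and add owner consent to the admission paperwork. Ask for up to 1 cm³ of tumour, taken aseptically and avoiding necrosis, ulceration and bony areas. Same-day processing is best, but late cases can wait overnight in medium at 4 °C.

In the hood, the technician rinses the tissue, trims off fat and cuts it into 1 to 2 mm pieces, small enough for DMSO to penetrate. Five to ten pieces go into each vial with 1 mL of cold 90% FBS and 10% DMSO, aiming for four to six vials. After 15 to 20 minutes at 4 °C, the vials go into the container at −80 overnight, cooling at about 1 °C per minute. Commercial freezing medium is a good alternative if you want no mixing or plan serum-free organoids.

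Make the weekly transfer on dry ice, with a named deputy for absences. Record the dog, gland, excision and freezing times, and vial positions. Give each mass its own ID, since dogs often have several of different types, and fix an adjacent piece to confirm what you banked.

Containers do not always cool at their advertised rate, so check yours during setup with a logging probe in a vial of freezing medium. Look for about 30 minutes from −10 to −40 °C, and put that load, starting temperature and freezer position on the checklist.

Before handing over, have the technician run two or three cases, then thaw a vial from each quickly at 37 °C, wash, and compare explant or collagenase cultures with fresh tissue. Judge by sustained growth, since an early viability stain can miss freezing injury. Check cytokeratin, because fibroblast outgrowth can pass for success. If recovery is poor, cut smaller pieces or digest before freezing.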